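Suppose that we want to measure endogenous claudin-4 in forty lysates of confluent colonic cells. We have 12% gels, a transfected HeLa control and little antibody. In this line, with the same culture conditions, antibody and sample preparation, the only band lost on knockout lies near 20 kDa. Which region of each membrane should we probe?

Economy suggests a narrow strip, which means excluding signals by size alone. That undercounts a target whenever the limits come from an example unlike the real samples. Claudin-23 illustrates the danger: it runs near 32 kDa in transfected HeLa cells but near 130 kDa in colonic T84 cells, probably as an oligomer.

Here, though, the expected position comes from the native protein itself, identified by knockout under the conditions that we will use. Many endogenous claudins run as monomers, and this is one. The ordinary method is appropriate. Cut a strip from about 15 to 30 kDa, probe it in a small volume, and quantify the 20 kDa band on unsaturated images, normalised for loading.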